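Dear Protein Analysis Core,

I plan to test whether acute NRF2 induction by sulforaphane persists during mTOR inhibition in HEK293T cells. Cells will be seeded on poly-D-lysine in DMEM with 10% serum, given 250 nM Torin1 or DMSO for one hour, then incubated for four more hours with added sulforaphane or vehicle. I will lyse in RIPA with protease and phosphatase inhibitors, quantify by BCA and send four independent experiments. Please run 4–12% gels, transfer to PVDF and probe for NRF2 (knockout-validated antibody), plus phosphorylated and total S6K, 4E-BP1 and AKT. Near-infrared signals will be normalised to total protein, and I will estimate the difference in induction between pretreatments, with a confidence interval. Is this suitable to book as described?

Thank you for setting out the schedule, since the relative timing matters here. NRF2 normally turns over with a half-life of roughly twenty minutes, and sulforaphane raises it by disabling KEAP1-dependent degradation, so accumulation depends on new synthesis. Torin1 reduces translation and could therefore blunt the rise. That would be a real answer to whether induction persists, however, and would mislead only if you claimed a specific effect on KEAP1 signalling. Your Torin1 plus vehicle arm also captures any change in baseline.

I considered whether either compound might fade too soon. Torin1 at 250 nM is well above its usual cellular inhibitory concentration, and a typical 2 ml well contains about 500 pmol, roughly a thousandfold more than the mTOR present. One hour is ample for substrate dephosphorylation, and the drug remains during induction. Your S6K, 4E-BP1 and AKT blots will show whether inhibition held at harvest. Sulforaphane is conjugated to glutathione and exported, but four hours lies within the usual window for NRF2 accumulation and well before you would expect the response to subside.

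Normalisation could mislead if Torin1 substantially changed protein content per cell. With a doubling time of roughly a day, five hours adds only about 15% to cell mass, so even complete growth arrest would have a small effect beside a typical severalfold induction. It would also affect both Torin1 arms similarly. Total protein is therefore a sensible reference.

On the measurement side, RIPA should recover nuclear NRF2 adequately and is compatible with BCA. The gradient gel covers both small 4E-BP1 and NRF2, which runs near 100 kDa, and your validated antibody addresses confusion with nearby bands. Near-infrared detection offers enough linear range for the expected differences.

I am fairly confident that none of these risks undermines your comparison, and estimating the difference in induction directly matches your question about NRF2 protein at four hours. Please go ahead and book the work as described.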